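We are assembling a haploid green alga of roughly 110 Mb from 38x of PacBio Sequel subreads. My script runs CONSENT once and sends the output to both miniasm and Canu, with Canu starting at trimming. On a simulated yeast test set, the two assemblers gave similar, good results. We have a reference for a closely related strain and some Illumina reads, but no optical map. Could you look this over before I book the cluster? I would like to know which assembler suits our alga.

Change the Canu branch so that it starts from your raw subreads. On a genome around 100 Mb, using CONSENT in place of Canu's correction can make NGA50 more than ten times smaller, sometimes about thirty times. With real reads, you could get contigs of tens of kilobases and only about two-thirds of the expected sequence. Miniasm may do well on the identical file, leading you to blame Canu for a poor pairing of tools.

Your yeast test cannot rule this out. A small genome can conceal the incompatibility, and simulated reads can even reverse which assembler wins. Here is what I would book.

1. Run all of Canu, including correction, on the untouched subreads with `genomeSize=110m`.
2. Keep your CONSENT and miniasm branch as a second candidate.
3. Add a third that gives miniasm the raw subreads and then polishes, for example with Racon. Prior correction sometimes helps miniasm and sometimes fragments it severely. Polishing is essential because miniasm copies read errors into its contigs.
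4. Give all three the same final polishing, then estimate base accuracy with your Illumina reads.
5. Obtain NGA50 and misassembly counts against the related strain, remembering that true strain differences can look like errors.
6. For each candidate, sum all contigs, and then only those over 50 kb. Both sums should approach 110 Mb. A collapse is especially obvious in the second sum. Watch for excess length too, as miniasm can overshoot.
7. Choose from these measurements. Even a full Canu run may lose to miniasm.

If you have already launched the old script and Canu collapses, go back to raw reads before adjusting thresholds. Leftover errors may be failing its stricter filters, but that explanation and the benefit of loosening them are untested. The warning rests on little real data and one corrector, which is why your own three assemblies should settle the choice.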